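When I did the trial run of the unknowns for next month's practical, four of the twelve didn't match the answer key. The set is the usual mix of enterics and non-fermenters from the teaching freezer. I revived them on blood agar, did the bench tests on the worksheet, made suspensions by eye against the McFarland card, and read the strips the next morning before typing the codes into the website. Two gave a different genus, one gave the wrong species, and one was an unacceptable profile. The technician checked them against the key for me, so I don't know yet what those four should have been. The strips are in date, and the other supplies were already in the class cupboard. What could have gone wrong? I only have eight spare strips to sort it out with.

My first suspect is the cupboard reagents, especially the oxidase. Assuming these are API 20E strips, oxidase, indole, VP and TDA all feed into the code, so one tired bottle can change the genus. Before using any spares, ask the technician for the four expected names, and their profiles if recorded, and see which tests disagree.

- If the same reagent tests keep differing, check expiry and opening dates, run controls and replace any failures. P. aeruginosa should be oxidase positive, E. coli oxidase negative and indole positive, Enterobacter cloacae VP positive and Proteus TDA positive. Repeat the oxidase from blood agar with fresh reagent and a plastic loop, then re-enter the code, which costs no strips. If one should be Stenotrophomonas maltophilia and you scored it oxidase positive, use another brand for the repeat, as its result can vary by product even when controls pass.
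- If positives are missing, mainly in non-fermenters, suspect early reading or a weak inoculum. These often need 48 hours, and freezer stocks behave better after a second subculture.
- If there are extra positives or an impossible profile, streak for purity. Missing oil on ADH, LDC, ODC, H2S or URE also gives false reactions.
- If the reactions fit the expected organism, recheck your code arithmetic, typing and the strip type selected on the website.
- If a pure culture gives a convincing but different identification, suspect swapped tubes or an outdated key, particularly if two answers have traded places.

Once you've made those checks, use one strip on a known control, such as E. coli ATCC 25922, and up to four on whatever remains unexplained, keeping three back. Use pure 18 to 24 hour cultures, make a purity plate from each suspension, and incubate at 36°C for a full 18 to 24 hours. If fewer than three tests are positive, reincubate for another day before adding reagents.

Any strain that still disagrees should go for MALDI-TOF or be replaced, since it will only trip up the students too.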